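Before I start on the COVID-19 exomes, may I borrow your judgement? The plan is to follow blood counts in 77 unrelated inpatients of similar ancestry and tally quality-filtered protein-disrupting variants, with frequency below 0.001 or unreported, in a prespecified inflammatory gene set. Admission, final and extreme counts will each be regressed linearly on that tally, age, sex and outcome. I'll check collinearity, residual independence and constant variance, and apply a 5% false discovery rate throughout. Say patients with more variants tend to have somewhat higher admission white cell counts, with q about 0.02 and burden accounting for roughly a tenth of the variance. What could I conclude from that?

Let's start with how much we are asking of 77 patients. We have four predictors, so about nineteen patients for each, and the gene set was fixed in advance. An irrelevant predictor would explain roughly 1 to 1.5% of the variance by chance. We have about 10%, which corresponds to a correlation near 0.3 and an uncorrected p of roughly 0.005. That fits with a q of 0.02, and ordinary overfitting is too small to account for it.

Could a few patients be carrying the slope? White cell counts are right-skewed, and rare variant tallies can be too, so we could imagine someone extreme on both. But that patient would have to supply much of the association, whereas we are supposing a general upward tendency, and gross cases would probably show in the planned residual checks. Refitting with log counts and leaving out each patient in turn would settle it cheaply. The likelier cost of our sample size is imprecision: the true share of variance could be anywhere from roughly 1% to 25%, and estimates that clear a significance threshold tend to run high.

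We might also worry that outcome comes after admission, so adjusting for it could distort the slope if both burden and white cell count influence it. Manufacturing a correlation of 0.3 that way would take strong effects of both, which we have no reason to expect. A fit without outcome would show how much it matters.

So we can conclude that, in this cohort, a greater burden of rare disruptive variants in these genes is modestly associated with higher admission white cell counts, after adjustment and false discovery control. We should report the slope per variant with its confidence interval and seek replication, expecting a somewhat smaller effect. We haven't shown causation, a COVID-specific effect or useful prediction for individuals, but the association is a fair finding.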